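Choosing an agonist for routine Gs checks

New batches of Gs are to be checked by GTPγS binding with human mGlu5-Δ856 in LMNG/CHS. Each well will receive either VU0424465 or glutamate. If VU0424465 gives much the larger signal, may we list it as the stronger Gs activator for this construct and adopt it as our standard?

1. Confirm that the agonists are in separate wells. It is their combination that loses Gs activation in LMNG/CHS and regains it in bicelles, and this procedure never combines them.

2. Subtract the ligand-free baseline and rank the signals as usual. With this construct, VU0424465 alone activates Gs strongly and glutamate alone does so weakly, in HEK293 cells as well as in detergent, so the order needs no lipid repeat.

3. List VU0424465 as the stronger activator and adopt it as the standard, since its larger signal makes a poor batch easier to spot.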